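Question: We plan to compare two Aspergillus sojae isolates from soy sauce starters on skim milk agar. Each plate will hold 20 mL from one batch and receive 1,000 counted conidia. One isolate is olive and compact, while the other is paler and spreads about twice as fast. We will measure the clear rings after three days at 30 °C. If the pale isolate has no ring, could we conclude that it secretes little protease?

Best answer: Unequal inoculum is the usual objection, but counting your conidia takes care of that.

I would look at where the ring begins. Its inner boundary is the edge of the thing producing it, and that edge moves. Whenever a source expands across the area that it has altered, you see only the distance by which the alteration keeps ahead. A strong source that advances quickly can show nothing at all.

Here the alteration is digested milk, and your pale isolate is the one more likely to cover it with mycelium. A missing ring could therefore mean either little enzyme or rapid growth, and you might reject the better starter. Looking a day sooner may not settle it, because little protease will have built up.

The close relative A. oryzae can overgrow its halo in this way. In that species, refrigeration essentially stops the colony while the secreted enzyme goes on diffusing and digesting, so the halo emerges. I suspect that your isolates will behave similarly, but run a pilot.

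Grow them for three days at 30 °C, mark the colony edges, and hold the plates for seven days at 4 °C, protected from drying. The colonies should stay at their marks, a known producer should clear beyond its edge, and uninoculated agar should stay opaque. If so, compare both isolates on that schedule, and assay culture supernatants before calling either a poor secretor.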